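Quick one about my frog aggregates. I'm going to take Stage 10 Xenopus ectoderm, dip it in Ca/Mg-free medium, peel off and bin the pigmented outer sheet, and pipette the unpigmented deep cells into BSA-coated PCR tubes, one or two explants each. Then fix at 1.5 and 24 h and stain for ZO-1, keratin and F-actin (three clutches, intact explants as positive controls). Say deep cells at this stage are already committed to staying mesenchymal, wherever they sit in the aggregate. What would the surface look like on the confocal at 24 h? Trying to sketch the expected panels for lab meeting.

Let's follow one deep cell from the dissection onwards. In Ca/Mg-free medium its cadherins loosen within minutes, and it loses the sheet that covered it. We pipette it into a tube, where it can't grip the BSA, so once calcium returns it sticks to its neighbours. By 1.5 h it is in a lumpy, compacting ball. If it lands on the outside, it faces medium for the next day, but on your premise that cue cannot make it epithelial.

Could it have an outer-layer cell for a neighbour? Those cells could divide and spread into ZO-1-positive patches. However, they peel away as a coherent, pigmented sheet, and covering the ball would take substantial carryover that we should see. A few stragglers would give only small, pigmented islands.

Is our cell still healthy at 24 h? It carries its own yolk, so food isn't limiting, but it has lost its barrier against dilute medium. With a brief dip and a calcium-containing, high-salt medium such as DFA, it should be fine. We just shouldn't rear it in the dilute saline used for whole embryos.

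So, under your hypothesis, we draw the 24 h surface as a more compact version of the 1.5 h one. Cells are rounded or irregular, with cortical F-actin and some protrusions, but there is no continuous ZO-1 honeycomb, junctional actin belt or dense apical keratin network. Diffuse keratin or scattered ZO-1 puncta wouldn't count as epithelium. Beside it, we draw the intact explant with polygonal outlines and apical keratin. I'd sketch the alternative too, because the premise is doubtful: some deep cells normally enter the outer epithelium as ciliated cells and ionocytes. A broad, unpigmented ZO-1 honeycomb appearing between 1.5 and 24 h would argue against commitment.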